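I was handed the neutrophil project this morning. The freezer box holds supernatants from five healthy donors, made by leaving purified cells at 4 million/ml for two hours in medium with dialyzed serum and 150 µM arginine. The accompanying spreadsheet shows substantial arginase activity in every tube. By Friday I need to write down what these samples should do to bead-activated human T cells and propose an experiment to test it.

Neutrophils release a small T cell stimulant within minutes, but their arginase needs about 48 to 72 hours of conditioning before suppression takes over. These tubes had two hours, so my prediction is more proliferation, perhaps severalfold, without any inhibitor. The spreadsheet tells me what the enzyme can do under ideal conditions. I cannot count on it clearing arginine quickly enough after transfer to stop division.

What I most need, then, is a range of harvest times. The expected crossover comes from a single laboratory, and I should find ours.

First, I will plate fresh neutrophils at 0.25, 1.25 and 4 million/ml and collect at 30 minutes and 24, 48 and 72 hours. Every condition gets a twin containing 1 mM nor-NOHA from the beginning. The frozen samples can run alongside, as can plain medium, inhibitor alone and arginine-free medium.

Next, I will measure arginine at harvest and again after T cell culture. A low final value alone will not implicate arginase, since growing T cells also use it up.

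Then I will activate for 48 hours, pulse with labeled thymidine for 16, and divide by each donor's activated medium control. Any increase gets checked by dye dilution.

I expect enhancement through the first day, suppression around the second, and little or no division by the third in the denser cultures. The sparsest may never suppress. The inhibited twins will show how much stimulation is available, and the difference within each pair will show what arginase takes away. Adding 500 to 1,000 µM arginine to suppressive samples should lift them above control.

Finally, I will repeat the main conditions in complete serum, because the unidentified factor could be a nutrient missing after dialysis. Isolation may also encourage its release, so I will keep handling consistent and limit my conclusions to supernatants prepared this way.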